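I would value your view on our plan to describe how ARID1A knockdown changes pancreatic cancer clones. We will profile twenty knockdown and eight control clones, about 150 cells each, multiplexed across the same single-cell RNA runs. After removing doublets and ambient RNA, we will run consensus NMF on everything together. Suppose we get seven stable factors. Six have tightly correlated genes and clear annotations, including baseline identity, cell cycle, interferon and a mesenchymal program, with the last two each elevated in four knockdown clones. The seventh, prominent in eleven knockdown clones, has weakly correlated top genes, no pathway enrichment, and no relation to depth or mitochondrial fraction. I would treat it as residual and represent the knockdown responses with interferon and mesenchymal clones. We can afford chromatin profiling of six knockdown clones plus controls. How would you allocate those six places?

Interferon and mesenchymal programs are easy to name, but together they describe at most eight of your twenty knockdown clones. The seventh factor is prominent in eleven, so setting it aside needs a good reason. A technical origin would be one, but multiplexing makes a run effect unlikely, you have removed doublets and ambient RNA, and it tracks neither depth nor mitochondrial fraction. Its stability also argues against an accident of one NMF fit, although stability alone doesn't make it biological.

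That leaves weak gene correlations and no enrichment. Would a real response to losing ARID1A have to look like a coordinated pathway? ARID1A belongs to a chromatin remodelling complex that maintains accessibility at many unrelated enhancers. Reducing it could loosen regulation broadly, with different genes shifting in different cells or clones. NMF could gather those scattered changes into one factor whose genes correlate weakly, especially in sparse counts, and match no annotation. The features that make it look residual are therefore also plausible features of the effect you are studying.

If that is what is happening, choosing only interferon and mesenchymal clones would give you a tidy account of two minority outcomes. The commonest response would be sampled only by accident, although chromatin profiling is particularly well suited to explaining it.

The factor could still reflect ordinary variation from cloning, and you haven't said how the eight controls score. Your existing data can address that, so compare its usage between knockdowns and controls before sending samples, treating each clone as one observation. Similar usage in controls would remove its claim to these places.

Unless that happens, I would give four places to clones high in the seventh factor and low in the other two, one to an interferon clone and one to a mesenchymal clone. The single clones will only be illustrative, but a diffuse response needs the replication more. I am unsure what the factor represents, though fairly confident that it deserves most of the places.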